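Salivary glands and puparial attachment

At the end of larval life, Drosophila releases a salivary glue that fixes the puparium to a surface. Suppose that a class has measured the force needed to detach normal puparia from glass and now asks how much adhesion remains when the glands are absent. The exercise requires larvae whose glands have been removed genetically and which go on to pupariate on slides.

The customary choice is UAS-hid with a catalogued gland driver, but AB1, C147, T155 and 34B all leave no living larvae, probably owing to expression in essential tissues. Cross UAS-hid to GawB-derived hsp70-Gal4 instead, and apply no heat shock. This driver's constitutive activity in the larval glands is enough to destroy them while permitting pupariation. Supply fresh, moist yeast paste and rear at 25°C, staying below 30°C to avoid body-wide induction. As the evidence is only qualitative, confirm survival and gland absence beforehand, using nuclear GFP and reporter-only controls.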